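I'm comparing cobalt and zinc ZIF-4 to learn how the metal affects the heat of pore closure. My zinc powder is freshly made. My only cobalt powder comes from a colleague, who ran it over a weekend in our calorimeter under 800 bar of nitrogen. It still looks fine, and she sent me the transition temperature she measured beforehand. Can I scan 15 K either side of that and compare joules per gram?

You could mistake sample history for a metal effect. In zinc ZIF-4, hours of compressed nitrogen can displace the transition by tens of kelvin and silence roughly half the mass, some becoming a dense polymorph. This happens well short of reported damage thresholds and outlasts venting. Cobalt needs its own check.

Characterize her powder as an unknown. Search broadly for a weak peak at ambient pressure, then refine diffraction patterns taken above and below it. Count only the mass fraction that switches, and quote joules per total gram and per switching gram. To compare metals, make fresh cobalt powder.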